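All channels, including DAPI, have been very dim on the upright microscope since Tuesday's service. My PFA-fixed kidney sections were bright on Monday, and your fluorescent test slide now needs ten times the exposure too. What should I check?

Something in the shared light path was probably left in the wrong position during the service, most likely a neutral density filter. The dim test slide clears your sections, so there's no need to restain.

Check these in order, using the test slide at a fixed exposure:

1. Look for neutral density filters or an attenuator left in, and check the source intensity in both the controller and software. A 10% filter would explain your loss exactly.
2. Compare the eyepieces with the camera. If the view by eye is as bright as ever, send all the light to the camera port and check whether gain, binning or bit depth was reset.
3. Open the fluorescence aperture and field diaphragms, check that the shutter and turret are fully in position, and remove any DIC analyser.
4. With the source off and cool, reseat the light guide at both ends and look for kinks. If you have an arc lamp that was replaced, it may need centring and focusing, particularly if the field is uneven.
5. If only one objective is affected, clean it and open its iris if it has one.

If none of these restores the signal, ask the engineer to return and measure power at the objective, and send your before and after exposures. Meanwhile, keep the sections dark at 4°C and postpone intensity comparisons.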